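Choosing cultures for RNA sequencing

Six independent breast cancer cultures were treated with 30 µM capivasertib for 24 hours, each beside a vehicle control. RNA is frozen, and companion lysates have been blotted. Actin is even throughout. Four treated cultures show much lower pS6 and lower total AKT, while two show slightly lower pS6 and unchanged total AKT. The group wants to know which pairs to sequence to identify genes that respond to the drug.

Recommendation: The four cultures with strongly reduced pS6 are the leading candidates. A day of ATP-competitive AKT inhibition can lower AKT protein, so their weaker bands are no reason for exclusion. Picking the two with constant AKT could select for weak treatment, shrinking expression differences and hiding responsive genes.

Before submitting RNA, calculate treated band/actin divided by vehicle band/actin for each target. Confirm inhibition by probing the lysates for pPRAS40 or pGSK3β, and check viability under the same conditions. Set the required reduction from about three independent pilots, making sure that comparisons between vehicles fail it. If you also probe pAKT, take its expected direction from those pilots, since the usual rise is not universal.

Sequence every pair that meets the downstream limit and normal RNA quality standards. Apply the same limit to the other two cultures, because unchanged AKT does not itself disqualify them. Fix the sample list before viewing expression results.

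Describe the resulting genes as responsive to capivasertib. At this dose, a passing blot cannot show that each change is specific to AKT.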